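An acceptance rule modelled on ordinary positives loses the unusual ones. Fly geneticists who remove a mobile DNA element often keep only lines with a detectable deletion at that spot. Yet a line can look normal there and still lack the protein, possibly through a small, distant lesion.

Likewise, electrophysiologists recognise proton currents by their size and the voltage at which they reverse. In tiny tumour-derived immune cells, currents are small and leak distorts that voltage, so standard criteria would probably reject many valid recordings. Both screens demand something that a true case can lack.

Worked case.

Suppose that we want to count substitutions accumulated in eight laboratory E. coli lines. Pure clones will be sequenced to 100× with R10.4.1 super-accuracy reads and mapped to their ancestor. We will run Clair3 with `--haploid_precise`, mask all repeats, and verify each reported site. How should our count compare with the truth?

A homozygous label is the entry requirement here, as the deletion was for flies. Clair3 labels some well-supported SNPs heterozygous, for reasons unknown, and this option discards them. Verification never sees a site lost in every carrier, and the mask removes further real changes. Expect any such losses to make evolution look slower.

Admitting every heterozygous call would introduce more mistakes than it corrects. Instead, pool separately filtered Clair3 and BCFtools sites, and recount each in every clone, requiring a clear majority on both strands or recording N. Retain repeats where long reads map uniquely at normal depth.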